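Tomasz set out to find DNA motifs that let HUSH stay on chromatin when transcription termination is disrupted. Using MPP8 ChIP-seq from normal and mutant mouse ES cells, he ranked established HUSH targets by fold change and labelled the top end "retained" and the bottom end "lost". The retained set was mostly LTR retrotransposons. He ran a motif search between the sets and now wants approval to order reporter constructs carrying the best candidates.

The telling detail is that a "retained" set chosen by MPP8 is dominated by LTR elements. Many of these are bound by KRAB zinc finger–TRIM28 complexes, with which MPP8 associates independently of HUSH. Its signal there can hold or grow while HUSH disappears, even at established targets. The search may therefore have found motifs for TRIM28 recruitment, or simply for LTR family membership.

The order should wait until the labels are rebuilt. Tomasz needs ChIP-seq of TASOR, the defining subunit, in normal and mutant cells, ideally through an endogenous tag. He should take sites carrying both proteins in normal cells, calculate normalized log2(mutant/normal) for each, and define retention by TASOR. He should then inspect the MPP8 changes separately at TRIM28-bound and unbound sites. Elements that lose TASOR go in the lost set however much MPP8 they gain. If a retained set survives, he can repeat the search within matching repeat families and TRIM28 classes. His present motifs can only be described as associated with persistent MPP8 binding.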